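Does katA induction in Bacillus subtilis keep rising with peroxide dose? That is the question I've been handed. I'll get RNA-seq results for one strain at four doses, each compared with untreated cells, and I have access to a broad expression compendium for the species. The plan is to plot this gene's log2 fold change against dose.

Genes that vary a lot across conditions tend to show larger fold changes in B. subtilis. If I were ranking different genes for pathway enrichment, I would check that trend with the compendium and, if it appeared, report results with and without adjustment. Here, though, I'm comparing katA with itself in one strain. Its general variability has the same value at every dose, so it cannot change which dose gives the larger response. I'll plot the unadjusted fold changes with confidence intervals, as planned.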